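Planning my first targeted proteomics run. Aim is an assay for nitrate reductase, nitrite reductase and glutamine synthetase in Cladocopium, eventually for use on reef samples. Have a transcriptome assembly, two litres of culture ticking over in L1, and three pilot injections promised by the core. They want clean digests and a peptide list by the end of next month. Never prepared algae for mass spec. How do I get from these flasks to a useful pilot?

I'd use one injection to discover which peptides are detectable and two to test a parallel reaction monitoring (PRM) assay. Agree that with the core now, and do a practice extraction this week, because breaking the cells is a major hurdle.

Subculture into fresh L1 and get them growing exponentially. Even then, Symbiodiniaceae on plentiful nitrate may contain very little nitrate reductase, which builds up when starved cells meet nitrate again. Give half four days without nitrogen, add 500 µM nitrate at lights-on, with no ammonium, and harvest after about three and six hours. The timing may differ in Cladocopium, so check by western if you can before spending an injection. Collect several pellets of roughly ten million cells from each condition, rinse quickly, and snap-freeze.

Bead-beat with 0.5 mm glass beads in 5% SDS and 50 mM TEAB, checking breakage under the microscope. Clarify, measure protein by BCA, and take 50 to 100 µg through reduction, alkylation and S-Trap cleanup, washing until the pigment is gone. SP3 is equally good if the core prefers it. Digest overnight at 37 °C with 1:25 trypsin, desalt on C18, and submit about 10 µg. Avoid Triton, which contaminates the spectra.

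Meanwhile, translate the assembly, find your targets by homology, and confirm their domains, keeping the glutamine synthetase isoforms separate. Use Skyline to choose five to eight unique tryptic peptides per protein, 7 to 20 residues long, avoiding methionine and adjacent cleavage sites where possible. For reef use, favour those conserved across Cladocopium and absent from corals and other symbiont genera, particularly as the host has its own glutamine synthetase.

Run the discovery injection on pooled digests from induced cells only, to avoid diluting nitrate reductase, with your candidates as an inclusion list. Use the second for PRM on induced cells, including candidates missed in discovery, and the third on symbionts isolated from coral, or the uninduced culture if you have none. Nitrate reductase may be undetectable in either of those, which wouldn't by itself mean a failed assay or no nitrate assimilation. If affordable, order crude heavy-labelled versions of your best three peptides per protein now, as delivery takes weeks. They confirm peak identity and help distinguish a scarce protein from a poor peptide. If nitrate reductase remains invisible in induced cells, try digesting a gel slice around 100 to 120 kDa.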